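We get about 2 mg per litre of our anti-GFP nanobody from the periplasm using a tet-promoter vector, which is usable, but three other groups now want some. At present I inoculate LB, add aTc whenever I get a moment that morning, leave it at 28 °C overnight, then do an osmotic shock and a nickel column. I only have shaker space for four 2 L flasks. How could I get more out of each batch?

I'd switch to Terrific Broth and induce at a measured density. Inducing too early can cost you cells, through the burden of expression and, with some tet vectors, a slowdown that occurs even without an insert. More cells and consistent timing could plausibly give you two or three times as much.

1. Use 400 to 500 mL per flask, baffled if possible, at 200 to 250 rpm, because rich medium needs good aeration.
2. Inoculate 1:100 from a fresh overnight culture and grow at 37 °C to an OD600 of about 1. Cool to 25 to 28 °C, add 200 ng/mL aTc and leave overnight.
3. Scale the extraction buffer to the heavier pellet. Resuspend thoroughly in cold Tris, EDTA and sucrose for an hour before the shock, then repeat the extraction, as the second often releases plenty more.
4. Dialyse or add magnesium chloride in excess of the EDTA before loading, so that it doesn't strip your nickel.

On the first run, check the medium, extracted pellet and column flow-through by gel or blot. Nanobody in the medium calls for an earlier harvest, insoluble material for 20 °C and less aTc, and losses in the flow-through for more resin or better EDTA removal.

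If that still falls short, try cytoplasmic expression without the signal peptide in SHuffle cells. Nanobodies generally freeze well, so stockpile aliquots, and offer the other groups the plasmid too.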